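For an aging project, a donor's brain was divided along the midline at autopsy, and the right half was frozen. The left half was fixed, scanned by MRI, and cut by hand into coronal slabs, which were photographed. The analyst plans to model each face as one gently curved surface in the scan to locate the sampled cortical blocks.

A cut maps smoothly into MRI when the tissue deforms as one piece. Two joined hemispheres can apparently move past each other, which calls for separate masked fits and blending. Here only one was scanned and sliced, so no such step exists, and the planned single surface follows.

Fit its position rigidly, its overall stretch affinely, and its local distortion with sparse in-plane shifts. Because one hemisphere still bends, finally optimize those shifts together with depth, allowing roughly 7 mm. Confirm the result with gray-white overlays and independent landmarks.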